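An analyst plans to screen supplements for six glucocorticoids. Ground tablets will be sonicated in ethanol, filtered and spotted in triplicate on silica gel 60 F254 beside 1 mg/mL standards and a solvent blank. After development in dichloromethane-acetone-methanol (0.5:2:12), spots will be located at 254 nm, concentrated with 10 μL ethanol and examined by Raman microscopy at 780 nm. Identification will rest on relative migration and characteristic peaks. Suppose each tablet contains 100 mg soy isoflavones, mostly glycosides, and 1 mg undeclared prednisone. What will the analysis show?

Let's start with what TLC followed by Raman needs. It works when the drug sits in a reasonably pure spot, as it does with standards or tablets whose bulk is insoluble or stays near the origin. Here we have a hundredfold excess of aromatic material that dissolves appreciably in ethanol, so we depend heavily on the separation.

We might expect the polar glycosides to stay behind, and in a dichloromethane-rich solvent they largely would. But when we add up 0.5:2:12, we get about 83% methanol. That competes very strongly for silica's binding sites, carrying both the glucocorticoids and the isoflavone glycosides high up the plate. The six standards will bunch near the front, and prednisone will probably lie within a broad isoflavone zone that also absorbs strongly at 254 nm.

Could Raman rescue us? Even if only a tenth of the isoflavones dissolves, we still have roughly ten times more of them than prednisone. They are strong scatterers, with ring and carbonyl bands around 1600 to 1650 cm⁻¹, crowding prednisone's main band near 1660 cm⁻¹, and other bands covering its weaker fingerprint peaks. Adding ethanol concentrates both together. We might see a shoulder, but hardly a convincing identification, while the standards still give clean spectra and the solvent blank looks fine.

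So we should expect a large dark zone near the solvent front with a mainly isoflavone spectrum, and prednisone will probably go unidentified despite being present. That result cannot clear the tablets. We should check whether the solvent ratio was written backwards, because 12:2:0.5 is a sensible starting point for holding glycosides near the origin while moving the steroids. We would then test a soy tablet spiked with 1 mg prednisone to confirm separation from the minor aglycones, using cleanup or LC-MS if they still overlap.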